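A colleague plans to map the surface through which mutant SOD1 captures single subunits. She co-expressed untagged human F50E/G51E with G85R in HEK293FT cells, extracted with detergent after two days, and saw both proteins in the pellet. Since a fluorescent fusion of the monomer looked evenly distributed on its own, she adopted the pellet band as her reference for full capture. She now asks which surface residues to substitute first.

The reference needs checking before any mapping. Purified F50E/G51E folds almost normally, yet the untagged protein pellets about as heavily as A4V under these conditions without any partner. Her map could therefore merely describe each variant's own solubility. Even fluorescence is no safeguard, because imaging does not measure detergent insolubility. She should express the untagged monomer alone under identical conditions and compare its pellet-to-supernatant ratio with those of wild type and A4V. Only a baseline near wild type justifies this readout, and every new variant needs the same check.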